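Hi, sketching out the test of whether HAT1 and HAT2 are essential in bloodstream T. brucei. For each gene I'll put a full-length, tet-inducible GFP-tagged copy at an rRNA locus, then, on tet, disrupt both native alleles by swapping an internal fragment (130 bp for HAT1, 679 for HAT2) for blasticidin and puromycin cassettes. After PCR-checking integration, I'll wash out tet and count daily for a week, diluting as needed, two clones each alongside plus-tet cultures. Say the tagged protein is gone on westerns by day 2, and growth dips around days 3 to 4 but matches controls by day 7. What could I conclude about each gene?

Recovery without tagged protein suggests dispensability. If that reading were wrong, cells would need a source of enzyme invisible to both the initial PCR and a GFP western.

The design provides one. Both disrupted alleles retain coding sequence on either side of the cassette, and the inducible copy supplies the missing fragment. Homologous recombination, efficient in T. brucei, can restore an untagged, tet-independent gene. At roughly tenfold growth daily, revertants at one in 10,000 to 100,000 could replace an arrested population in four or five days. This fits the recovery and applies to both genes.

Loss of tet repression could also rescue growth, although tagged protein would then reappear by day 7. Either escape explains a dip followed by full recovery more readily than dispensability does.

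Neither gene can therefore be called non-essential. Both are probably needed for growth, with escapers taking over, but essentiality remains unproven. Test day 7 cells by native-locus PCR and sequencing, using a flanking primer absent from the inducible construct, check for lost blasticidin or puromycin resistance, and repeat the western. Then rebuild with complete coding-sequence deletions, leaving no homology to the rescue copy, and maintain both selections during washout.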